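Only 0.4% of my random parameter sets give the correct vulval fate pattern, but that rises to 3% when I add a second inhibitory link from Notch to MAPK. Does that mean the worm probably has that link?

Not on that result alone. It shows that the link makes the pattern about seven times easier to obtain within your chosen parameter ranges. That counts as modest support if both models were equally plausible beforehand, but the ratio can shift considerably with the ranges and scoring rule. Evolution also doesn't sample at random, so the worm could comfortably occupy the 0.4%.

The main alternative is that you have simply increased total inhibition. Rerun the original model with its existing link allowed to be stronger or steeper. If that closes the gap, the screen favours stronger inhibition without requiring a second route. Also try widening the ranges tenfold and adding other links as controls. Aim for at least 100 successes per model, which means about 25,000 samples at your lower rate.

If components present before induction, such as LIN-12, start at zero, the link might just be damping an artificial early MAPK surge. To check, rerun both models with those components at their uninduced steady state, solved for each parameter set.

The biology is plausible, since Notch induces several inhibitors of EGFR and MAPK signalling in vulval cells, including lip-1 and the lst genes. Check whether your link corresponds to one of them.

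For a stronger case, test the successful sets from both models against data you didn't select on, such as lin-12 loss, altered lin-3 dosage and anchor cell ablation. Then find a perturbation where they disagree. Removing the two candidate inhibitors singly and together, with a MAPK reporter in P5.p and P7.p, would be a good start.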